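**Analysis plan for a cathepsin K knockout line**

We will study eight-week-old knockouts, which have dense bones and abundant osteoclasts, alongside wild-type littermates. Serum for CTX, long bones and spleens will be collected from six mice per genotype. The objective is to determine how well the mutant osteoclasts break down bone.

The primary outcome will be pit volume per osteoclast after differentiating equal precursor numbers on bone slices, since mineral coatings can overlook defective collagen digestion. Both genotypes will supply spleen cells if mutant marrow cavities are filled. Runs with negligible wild-type resorption will be repeated.

CTX will be secondary because it can be elevated despite minimal resorption in culture, as established for global Snx10 deficiency and encountered in practice with cathepsin K mutants. Osteoclasts that differentiate but resorb poorly will be classified as defective at any CTX concentration.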